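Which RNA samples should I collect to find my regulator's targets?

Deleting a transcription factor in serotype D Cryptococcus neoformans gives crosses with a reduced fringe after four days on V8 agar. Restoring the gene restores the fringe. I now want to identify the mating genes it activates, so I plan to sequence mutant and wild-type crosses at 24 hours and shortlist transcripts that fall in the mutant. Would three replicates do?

Establish that it is an activator before paying for sequencing. A cross missing a repressor can filament by about 8 hours and still end up with a reduced fringe. Its pheromone expression can also rise and fall early, so your 24-hour sample could appear to confirm the wrong model. Complementation cannot settle direction.

Mix partners equally, match cell counts, and dilute until cells lie apart but wild type still filaments. Tilt the suspension across slides thinly coated with V8 agar, including each parent alone. Keep them moist at 26°C under matched lighting. Around 8–9, 18 and 44 hours, count filaments per microcolony in similarly sparse interior fields.

Earlier onset with more interior filaments indicates repression, so your shortlist should favor transcripts elevated early. Later onset with fewer supports activation. Check that overexpression does the opposite, then collect your replicates every 3 hours from mixing through 12 hours, and at 24.

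The reversal rests mainly on one regulator, and findings elsewhere are mixed. Run spots beside your slides to see whether it applies.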